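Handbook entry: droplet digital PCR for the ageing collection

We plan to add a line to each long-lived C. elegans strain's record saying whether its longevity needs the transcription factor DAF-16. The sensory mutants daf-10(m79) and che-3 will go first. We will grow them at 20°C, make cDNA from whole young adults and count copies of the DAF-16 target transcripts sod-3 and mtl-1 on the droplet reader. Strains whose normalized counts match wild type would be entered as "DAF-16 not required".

Fill in that line from survival data. In young adult daf-10(m79) at 20°C, whole-worm sod-3 and mtl-1 mRNAs do not rise, yet most of the added lifespan needs DAF-16. Counting the molecules more precisely will not reveal that need. If che-3 behaves similarly, its record would be wrong too, so take both strains through these steps.

1. Run wild type and a daf-2 insulin receptor mutant beside them, with matched age, temperature and food, several reference genes and at least three biological replicates. Both transcripts rise in daf-2, so a failure there means the assay needs fixing.

2. Cross each sensory mutant to the null allele daf-16(mu86). Measure lifespan in wild type, the sensory mutant, the null and the double. This step decides the entry, because it shows what survives the removal of DAF-16.

3. Divide the mutant's mean lifespan by wild type's, and the double's by the null's. Separate baselines are needed because losing daf-16 shortens life by itself. Allowing for experimental error, enter partial dependence if the second ratio moves toward 1, full dependence if it reaches 1, and independence if the ratios match.

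4. List a transcript as a marker only if its change shrinks without daf-16 in those four strains. Test the interaction in a two-way ANOVA on log normalized counts, separately for each mutant, because other regulators can also move DAF-16 targets.

A trainee asks, "Do we actually know why those two genes stay put in daf-10?"

No, the reason is unsettled. DAF-16 might be more active at other genes, or the long life might need only its basal activity, or activity in a few tissues or at a later age. The null removes all of these, so start the crosses and complete the records from the lifespans.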